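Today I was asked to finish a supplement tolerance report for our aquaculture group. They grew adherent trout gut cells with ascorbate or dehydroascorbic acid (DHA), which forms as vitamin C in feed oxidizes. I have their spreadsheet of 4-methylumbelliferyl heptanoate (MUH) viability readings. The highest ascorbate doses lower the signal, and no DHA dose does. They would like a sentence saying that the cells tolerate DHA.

Above all, I need to measure the DHA wells a second way, by staining their protein with sulforhodamine B (SRB) right after MUH. Unchanged fluorescence only tells me that total esterase activity is unchanged. In glioblastoma cells, that can conceal a shortfall of up to roughly half, even though ascorbate registers properly. The evidence is slim and may not extend to trout, so I have to find out.

I'll request fresh 24-hour and 48-hour plates, plus wells to count. Once MUH is read, I'll wash, fix for 30 minutes in 10% trichloroacetic acid at 4 °C, rinse and dry. Next come 20 minutes in 0.4% SRB in 1% acetic acid, acid rinses and drying. I'll release the dye into 10 mM Tris base and read 520 nm against 620 nm. For each assay, I'll divide blank-corrected treated values by blank-corrected controls.

Falling SRB and counts would overrule MUH. If counts match MUH instead, we can keep using it here. Meanwhile, my draft will say that MUH showed no change but could miss an effect.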